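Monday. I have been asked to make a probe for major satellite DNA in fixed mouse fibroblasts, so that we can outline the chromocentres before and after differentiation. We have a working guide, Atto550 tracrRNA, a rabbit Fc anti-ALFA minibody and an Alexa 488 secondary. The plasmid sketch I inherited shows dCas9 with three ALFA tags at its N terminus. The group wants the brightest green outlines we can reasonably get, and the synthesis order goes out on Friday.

My instinct is to leave the protein lightly tagged, but with two antibody layers, three adjacent tags are about as dim as one. Bulky antibodies may crowd each other. Beyond three, doubling the count roughly doubles the signal until it reaches twelve.

So I will draw six tags on each side of dCas9, with a histidine tag last. That should be about twice as bright as three per side and about five times as bright as the sketch. Could I go to twelve per side? No, that gives weaker labelling and more background, perhaps by impairing dCas9. I will include five-residue glycine-serine linkers to match the established layout, without expecting any brightness from them.

These expectations rest on a plant repeat, so I need to check them in mouse. I will make a three-per-side version too, match protein concentrations, and measure 25 to 50 nuclei each. After subtracting nuclear background in each channel, I will divide green focal intensity by red. I will also examine raw brightness, because that ratio can conceal poor binding.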